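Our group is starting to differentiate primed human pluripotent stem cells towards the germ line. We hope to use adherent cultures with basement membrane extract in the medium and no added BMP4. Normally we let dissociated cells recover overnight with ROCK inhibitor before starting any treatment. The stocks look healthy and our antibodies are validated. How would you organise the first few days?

Skip the overnight recovery, because the hour at which matrix arrives determines what develops. Cells overlaid at 24 hours form epiblast-like or amniotic tissue that lacks germ cell-like cells. Cells overlaid early produce amnion-like and germ cell-like cells together.

About 2 hours after seeding, gently change to cold-mixed medium containing both 4% Geltrex and 10 µM Y-27632. Withdraw this ROCK inhibitor 24 hours after seeding, and continue supplying fresh Geltrex medium every day. Two hours is not an established optimum, so compare 2, 12 and 24 hours in your line by counting TFAP2C/SOX17/NANOG-positive cells on day 3.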